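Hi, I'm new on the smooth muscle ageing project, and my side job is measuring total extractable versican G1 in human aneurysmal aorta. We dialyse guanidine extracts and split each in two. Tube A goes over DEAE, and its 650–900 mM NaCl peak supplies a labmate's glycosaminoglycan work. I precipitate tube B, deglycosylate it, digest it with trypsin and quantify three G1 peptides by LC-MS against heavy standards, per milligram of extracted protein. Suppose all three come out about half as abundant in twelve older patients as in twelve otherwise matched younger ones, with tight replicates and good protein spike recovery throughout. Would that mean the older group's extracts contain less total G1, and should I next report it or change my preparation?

Welcome to the project. The first thing I traced was whether any G1 could leave your sample before measurement. Versican cleavage releases G1 fragments with few or no glycosaminoglycan chains, and these would largely miss a high-salt DEAE peak. That only affects tube A, though. Your tube B is split off beforehand, so it holds both intact versican and free G1, which is large enough to stay inside ordinary dialysis tubing.

Precipitation and digestion could also lose material, particularly if older extracts behave differently. Heavy peptides alone would not reveal that, but good protein spike recovery in both groups argues strongly against a twofold handling loss. Deglycosylation further reduces the chance that different sugar loads alter access for trypsin.

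Older matrix proteins can carry glycation, oxidation or deamidation, which would hide a peptide from an assay looking for its unmodified mass. A cleavage within a peptide would do the same. These effects depend on sequence, however, so they would be unlikely to halve three separate peptides equally. Their agreement is much more simply explained by there being less of the domain.

That leaves what the number means. Cross-linked G1 could remain in the tissue residue, and other proteins contribute to your denominator, so this is not a measure of G1 per whole aorta. Your task is extractable G1 per milligram of extracted protein, and that is what you have measured. Tight replicates establish precision, while twelve matched patients per group provide the biological comparison.

Yes, that result would mean the older group's extracts contain about half as much total G1 per milligram of extracted protein, and I would be confident in that reading. Report it in those terms, as total extractable versican G1, and keep your preparation as it is.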